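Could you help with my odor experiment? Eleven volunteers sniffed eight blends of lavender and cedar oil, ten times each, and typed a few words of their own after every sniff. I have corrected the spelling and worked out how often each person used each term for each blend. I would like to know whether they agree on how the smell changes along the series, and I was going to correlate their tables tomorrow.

That quick correlation could show disagreement among people who notice exactly the same changes. A shift from "floral" to "woody" shares no columns with one from "soap" to "pencils," and subtracting each term's average cannot align them.

Work inside each volunteer's vocabulary first. For every two blends, square the differences in that person's term proportions, sum them, and take the square root. This gives 28 distances per volunteer, leaving out self-comparisons. Correlate those lists for every pair of volunteers and average the correlations. A high value means they find the same blends relatively alike, although their sensations may still differ.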